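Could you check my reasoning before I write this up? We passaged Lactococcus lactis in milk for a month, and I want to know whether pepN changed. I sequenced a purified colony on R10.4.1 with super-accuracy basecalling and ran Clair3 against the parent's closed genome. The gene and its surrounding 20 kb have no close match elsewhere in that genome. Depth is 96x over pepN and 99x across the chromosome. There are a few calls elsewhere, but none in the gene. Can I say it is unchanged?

Confirm that the whole gene is covered by well-mapped reads, and then take the absence of calls at face value. At this depth, Clair3 is very sensitive to SNPs in unique sequence.

An empty call list becomes misleading when a gene lies in a long repeat that is also dense with variants. Reads from one copy can then align to another and dilute a real allele until the caller ignores it, even though depth looks normal. Your gene and its surroundings have no close match elsewhere in the parent, so there is no second locus to exchange reads with. The routine procedure is enough.

1. Run `samtools depth -a -Q 20` over the pepN coordinates. You want coverage from the start codon to the stop codon, because an average can conceal a short gap. Include the promoter if your claim extends to it.
2. Check in your run log that the Clair3 model matches the chemistry and basecaller, and that you used haploid calling with all contigs included.
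3. Query the same interval in the unfiltered VCF. This confirms that the empty result did not come from a quality filter or a mistyped coordinate.
4. Glance at the alignment in a genome browser for a large insertion or a stack of clipped reads. Clair3 calls small variants, so this is the normal way to notice something bigger in a gene of interest.
5. Record the reference version, software versions and minimum depth with your result.

If those checks are unremarkable, write that pepN in the sequenced clone is identical to the parental sequence. You do not need a second caller or a new assembly to support that sentence, and you can move on to annotating the calls elsewhere in the genome.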